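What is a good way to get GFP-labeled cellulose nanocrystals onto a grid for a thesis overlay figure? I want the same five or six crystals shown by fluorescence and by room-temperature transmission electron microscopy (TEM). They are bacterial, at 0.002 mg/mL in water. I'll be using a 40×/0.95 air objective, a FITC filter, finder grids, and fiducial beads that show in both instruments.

Best answer: People generally worry about registering images at such different magnifications, but your grid landmarks and beads provide for that.

Any overlay, however, assumes that the scene itself has held still, and yours must pass from a suspension to a dry deposit. During that passage, capillary forces shuffle unanchored particles relative to one another. No rotation or rescaling will restore their former layout.

Photograph your crystals in water, and the six well-spaced spots you choose may be a tangle and several vacancies by the time you reach the TEM. You could waste days adjusting the alignment of two different scenes. Letting the grid dry before fluorescence does attach the crystals, but it happens to cost much of the GFP signal.

What works is embedding them in 1% gelatin as you deposit them. They keep their spacing, their positions and their glow, and you can see them through the film by TEM. Food-grade gelatin is fine.

Make a 2% solution and combine it 1:1 by mass with your suspension, roughly 50 µL of each. After 15 minutes at 45 °C, cool to room temperature, pipette 5 µL onto the grid, and blot at 2 minutes. Take the fluorescence picture promptly, picking a distinctive group within a grid opening. Once the grid is dry, look for that same group by TEM. If contrast is weak, blot the next grid more thoroughly, and resist staining this one, because rewetting may move the crystals.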